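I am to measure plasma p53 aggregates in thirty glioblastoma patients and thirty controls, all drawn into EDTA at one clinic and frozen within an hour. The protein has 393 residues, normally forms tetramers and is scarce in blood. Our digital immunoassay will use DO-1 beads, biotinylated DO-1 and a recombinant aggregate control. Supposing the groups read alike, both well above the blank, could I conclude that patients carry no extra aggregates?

Uneven handling is the usual suspect, but both groups will share a clinic, a tube type and a freezing schedule.

I am less easy about recognising an aggregate solely by its ability to bind one antibody twice. That rule excludes single subunits, but admits anything with two accessible copies of the site, including a protein's healthy assemblies. If everyone has those, they can bury a small difference in the abnormal form.

Here each subunit carries a DO-1 epitope, and I cannot assume that dimers and tetramers fall apart in plasma. They are probably why controls read high with this pair. Matching groups would therefore leave the question open, and by reporting no excess I could discard a useful marker.

DO-1 on both sides separates patients from controls poorly. Keeping the DO-1 beads and detecting with biotinylated PAb240, whose epitope is exposed by unfolding, works far better. My recombinant control would give no warning, since it responds more strongly to DO-1. Before running the cohort, I will try each detector at 0.3 µg/mL on at least ten patients and ten controls, and keep whichever separates them while leaving controls near the blank, even if it is dimmer.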